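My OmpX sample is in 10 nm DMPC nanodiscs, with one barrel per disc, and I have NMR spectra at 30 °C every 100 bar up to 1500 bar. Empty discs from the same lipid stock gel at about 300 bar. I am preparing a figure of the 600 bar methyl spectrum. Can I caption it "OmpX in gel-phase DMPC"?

Plot acyl-chain proton intensity against pressure for the OmpX sample itself, and assign the phase from its sigmoidal inflection. One small barrel can delay gelation by 600–650 bar, equivalent to about 10 °C of warming. That would move your midpoint from 300 to roughly 900–950 bar, leaving the discs mostly fluid at 600 bar. Offsets depend on the system, so let your curve decide the caption. For spectra beyond the transition, write "gelled outer lipids," because simulations indicate that the two shells closest to the protein remain largely disordered.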